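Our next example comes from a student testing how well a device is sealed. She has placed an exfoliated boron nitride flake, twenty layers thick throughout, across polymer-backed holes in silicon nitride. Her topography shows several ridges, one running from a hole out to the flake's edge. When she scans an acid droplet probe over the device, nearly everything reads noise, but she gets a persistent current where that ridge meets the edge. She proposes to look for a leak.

Is she right? Recall when current above solid support can represent transport through an intact crystal. Protons must first cross the sheet, as they readily do in monolayer boron nitride. They may then follow the cavity under a wrinkle to a hole, probably by way of trapped water. On a monolayer, you would trace those connections before blaming the seal.

Her flake has twenty layers. Proton current through this material is already undetectable at about four, even at strained rims. The first part of the journey is closed, and a ridge leading to a hole does not change that. If an ionic current reaches the polymer, it has gone around the crystal or through a break, and a signal at the flake's edge fits that reading.

So she should carry on with ordinary fault finding. She repeats the landing to confirm a settled current, checks that the droplet is not spreading, and examines the edge and support for gaps or cracks. Then she reseals or replaces the device and confirms that it reads noise everywhere.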